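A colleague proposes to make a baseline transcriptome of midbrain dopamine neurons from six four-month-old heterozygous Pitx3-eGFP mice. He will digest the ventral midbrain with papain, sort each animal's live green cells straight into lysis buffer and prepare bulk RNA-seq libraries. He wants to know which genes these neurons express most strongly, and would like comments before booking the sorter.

The plan needs a purity check before anything is lysed. With this preparation, cells low in the transporter Dat (Slc6a3) can outnumber the rest, and roughly half have no detectable Th or dopamine machinery. His pool could be about one quarter non-dopaminergic, though how much that shifts a bulk profile is not established.

He should stain a sorted aliquot and four-month-old sections for Th and Slc6a3 mRNA under identical conditions. Every cell containing GFP protein must be scored, even when both transcripts are missing. Any statement about proportions should rest on the sections, since tissue estimates of the Dat-low share are only about a tenth.

For a mixed pool, the first thing to try is requiring a Dat-Cre-driven red reporter as well as GFP. That sort is unproven, and it omits Th-positive, Dat-low subtypes, so the result would describe Dat-high neurons.

If Th-negative cells are rare, he should proceed and report purity. If they are common, he should try the double sort and verify it before making libraries.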